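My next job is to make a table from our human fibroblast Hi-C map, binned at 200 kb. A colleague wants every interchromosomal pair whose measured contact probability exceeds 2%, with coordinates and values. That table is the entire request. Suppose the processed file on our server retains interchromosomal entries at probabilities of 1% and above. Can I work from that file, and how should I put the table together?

The question for me is whether anything missing from the file could belong in the answer. A 1% filter does matter for some work. When a population of 3D genomes is rebuilt from simulated fibroblast Hi-C alone, rare contacts between chromosomes collectively constrain position, and discarding them distorts where loci sit between the center and the edge.

But I'm only selecting measured values above 2%. Every entry the filter removed is below 1%, so none of them could qualify. Restoring those entries would give me a bigger input file and exactly the same table. The existing cutoff is fine.

Here is how I'll do it.

1. I'll load the processed file and note its genome assembly and whether the probabilities are written as fractions or percentages, so that I enter the threshold in the right units.

2. I'll select rows whose two bins are on different chromosomes.

3. I'll keep those with a probability strictly greater than 0.02. The request says "exceeds," so a value of exactly 0.02 stays out. I'll use the stored probabilities as they are, without rescaling the selected rows.

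4. I'll put the two bins of each pair in a consistent order and remove mirrored duplicates, since a symmetric matrix can list the same pair twice.

5. I'll write out the chromosome, start and end for both bins, along with the probability, and sort from the highest value to the lowest.

6. I'll add a short header giving the source file, the assembly, the 200 kb bin size and the selection rule, so my colleague can reproduce the list.

Every pair requested is already in the file on the server. I'll use it as it stands and send the table.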